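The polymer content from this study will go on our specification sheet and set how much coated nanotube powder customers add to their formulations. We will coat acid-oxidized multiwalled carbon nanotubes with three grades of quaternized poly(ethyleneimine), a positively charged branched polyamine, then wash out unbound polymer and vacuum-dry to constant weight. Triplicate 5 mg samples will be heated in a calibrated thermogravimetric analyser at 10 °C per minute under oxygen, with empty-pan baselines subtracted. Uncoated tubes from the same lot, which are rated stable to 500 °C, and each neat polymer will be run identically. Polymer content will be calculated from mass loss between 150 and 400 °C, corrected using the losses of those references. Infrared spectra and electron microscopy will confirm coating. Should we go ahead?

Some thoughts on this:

Subtracting the references assumes that tubes and polymer lose mass together just as they do apart, so I need to see where that could fail. Acid-oxidized tubes shed surface groups between 150 and 400 °C, but the same-lot blank should account for most of that. Quaternary ammonium polymers attract water, but vacuum drying and starting the calculation at 150 °C largely exclude it. Incomplete polymer decomposition is also corrected, at least approximately, by running each neat grade.

The oxygen atmosphere troubles me more. The 500 °C rating describes bare tubes, whereas coated tubes are in intimate contact with a fuel that decomposes well below that. A 5 mg sample containing 20% polymer holds 1 mg of it, worth roughly 20 joules on burning. The sample's heat capacity is only about 0.005 joules per degree, so retaining 5% of that heat would raise it by 200 degrees. Slow oxidation would let the heat escape, but oxygen favours rapid ignition in a fluffy, poorly conducting powder. Reactive decomposition products could also attack the already defective walls. The tubes could therefore start burning while the furnace still reads below 400 °C.

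Neither reference would reveal this, since one lacks the coating and the other lacks the tubes. Any carbon burned would be counted as polymer. If just a tenth of the tubes burned in that example, 20% would read as about 28%, and customers dosing by polymer content would add nearly 30% too little powder. Triplicates could agree closely on the wrong value, and spectra and microscopy would confirm only that a coating exists.

I would not set the specification from this oxygen method. I cannot be certain the tubes will burn early, but overestimation is a substantial risk, and it could differ between grades. Run the coated samples and both references under nitrogen, extending the window until polymer loss levels off, and confirm each grade by elemental nitrogen analysis against the same references before publishing a figure.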